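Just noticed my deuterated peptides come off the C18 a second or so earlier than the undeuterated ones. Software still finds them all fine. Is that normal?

Yes, that's normal. Deuterated molecules often elute slightly earlier in reversed-phase chromatography, because deuterium subtly changes their interactions with the solvent and stationary phase. A second is also within ordinary run-to-run variation on a cold column, and it needs no correction.

Just make sure the integration window covers the whole peak, since the more deuterated molecules can be slightly enriched at the front and clipping them would underestimate uptake. Glance at a few heavily labeled peptides at your longest time point, and if they sit inside their windows, carry on.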